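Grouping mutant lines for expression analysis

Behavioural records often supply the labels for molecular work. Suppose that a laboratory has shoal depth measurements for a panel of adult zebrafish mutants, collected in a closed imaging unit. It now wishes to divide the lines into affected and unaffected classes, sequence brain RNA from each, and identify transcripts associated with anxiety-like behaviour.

A mutant's swimming depth can depend on its surroundings even when a wild type's does not. Enclosure can hide severe bottom-dwelling or reveal surface-dwelling, so these records could mislabel lines despite normal controls. How often this happens is unknown. Before sequencing, test every line both enclosed and uncovered in mid-room, keeping tank and water depth constant. Score all three thirds, estimate mutant minus wild type with shoals as replicates, and compare settings. Keep surface-dwellers separate, and reserve "unaffected" for lines whose intervals exclude meaningful effects in both.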